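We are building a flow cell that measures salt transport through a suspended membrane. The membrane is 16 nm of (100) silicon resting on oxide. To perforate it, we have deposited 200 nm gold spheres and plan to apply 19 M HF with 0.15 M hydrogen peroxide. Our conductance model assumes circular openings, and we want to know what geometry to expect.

Start from how an opening forms. Gold catalyzes silicon oxidation by peroxide, and HF dissolves the product, so the opening records the particle's path.

In bulk silicon, that path runs downward when ρ = [HF]/([HF] + [H2O2]) exceeds about 0.7. Your bath gives 0.99, but the silicon ends after 16 nm. The likely consequence is that oxide blocks descent while plentiful oxidant drives the gold sideways. The opening remains under 10 nm wide, yet can grow micrometers long.

It follows that you should cut the oxidant supply while keeping HF concentrated. Mix fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume:

[H2O2] ≈ 9.8 M × 1/481 ≈ 20 mM.

[HF] ≈ 29 M × 320/481 ≈ 19 M.

Protect the backside oxide and apply 10–20 µL for about 60 seconds under full HF precautions, since small skin exposures can kill. Expect round pores of 4–5 nm.

This concentration is empirical and its support is qualitative, so survey a spare membrane by SEM. If you find slits, halve the peroxide at fixed HF.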